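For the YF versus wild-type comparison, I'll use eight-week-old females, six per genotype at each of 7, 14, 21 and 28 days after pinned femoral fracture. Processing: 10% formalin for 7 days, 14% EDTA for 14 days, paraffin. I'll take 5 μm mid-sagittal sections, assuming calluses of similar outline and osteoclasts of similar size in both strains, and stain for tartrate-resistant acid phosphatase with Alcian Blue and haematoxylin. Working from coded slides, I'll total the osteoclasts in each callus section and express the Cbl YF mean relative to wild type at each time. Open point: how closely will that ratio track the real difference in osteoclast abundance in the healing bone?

A section counts cell profiles, so its total depends on osteoclast density, the area cut and the chance of a cell crossing the plane. Larger cells or a differently shaped callus would bias the comparison, but with similar cell sizes, similar outlines and the same mid-sagittal plane, those factors largely cancel.

Seven days in formalin could weaken the phosphatase stain, although EDTA decalcification is comparatively gentle. Both genotypes receive the same processing, and a shared proportional loss leaves the ratio unchanged. I'll stain them together at each time and count positive multinucleated cells on bone or calcified cartilage by one rule.

That leaves sampling noise. If variation between mice is roughly 30%, six per group gives a standard error of about 17% on the ratio. It may be noisier at day 7, when osteoclasts are sparse. I'll use the mouse as the unit and give confidence intervals.

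The ratio should track the real relative abundance of callus osteoclasts well, with enough precision to show a twofold difference but probably not one of 20%.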